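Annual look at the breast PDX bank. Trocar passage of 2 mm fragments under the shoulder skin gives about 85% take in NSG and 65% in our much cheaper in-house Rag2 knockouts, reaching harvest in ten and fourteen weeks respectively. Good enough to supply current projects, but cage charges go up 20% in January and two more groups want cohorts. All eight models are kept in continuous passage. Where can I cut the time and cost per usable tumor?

Your biggest saving is to stop passaging all eight models continuously. Freeze the bank and keep live only those with a cohort due in the next few months.

- Cryopreserve early-passage 2 mm fragments in 90% serum with 10% DMSO, cool at 1°C per minute, and store in liquid nitrogen. Confirm identity and regrowth before retiring each live line, and allow several extra weeks for the first passage after thawing.
- Expand in NSG for now. Your figures work out to about 12 mouse-weeks per usable tumor, against 22 in Rag2 knockouts, which retain NK cells. Compare 1.2 times the NSG price plus 12 weeks' housing with 1.5 times the Rag2 cost plus 22 weeks', including breeding cages. Keep Rag2 for any models that grow well in it.
- Pilot the fourth mammary fat pad, with fragments dipped in basement membrane matrix. Breast PDXs often take and grow better there than under the shoulder skin. Include both strains, since a host that lags subcutaneously may catch up in the fat pad, though this is uncertain for PDX fragments. Try five or six mice per strain and site on two models and redo the costs before switching, and check estrogen support for any ER-positive ones.
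- Implant bilaterally for expansion if your protocol allows, and house females at full permitted cage occupancy.

Have all the groups book cohorts quarterly, so that one donor expansion supplies several studies. Start freezing at the next harvest, since the test thaws will take three months or more.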